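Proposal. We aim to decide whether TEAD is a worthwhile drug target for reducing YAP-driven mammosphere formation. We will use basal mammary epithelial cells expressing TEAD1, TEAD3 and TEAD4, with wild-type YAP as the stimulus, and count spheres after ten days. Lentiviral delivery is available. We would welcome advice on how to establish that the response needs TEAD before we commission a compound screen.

Review. Anchorage-independent growth driven by hyperactive YAP could confound the counts, but you avoid that by using wild type.

My concern is that the customary test would disable one interaction by altering something that others may share. Such changes often take out several activities, and the intended one is blamed for the entire loss. In dendritic cells, depleting Sec22b to block one delivery route can also remove a class of endosomes needed for antigen presentation, possibly through misrouting, so the route may receive undue credit.

Your customary tool would be the TEAD-binding mutant YAP S94A, and its second casualty is association with serum response factor (SRF). Its failure to make spheres would seem to justify a screen against the wrong protein.

S94A is not specific for TEAD. In basal mammary cells it abolishes sphere and IL6 induction, whereas depleting TEAD increases both. Please make depletion the main experiment. Compare vector and wild-type YAP, each with control shRNA or shRNA against all three TEADs, adding an SRF knockdown if possible. Verify that CYR61 and ANKRD1 fall, and check specificity with shRNA-resistant TEAD. Commission the screen only if knockdown shrinks the sphere gain over vector in healthy cells.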